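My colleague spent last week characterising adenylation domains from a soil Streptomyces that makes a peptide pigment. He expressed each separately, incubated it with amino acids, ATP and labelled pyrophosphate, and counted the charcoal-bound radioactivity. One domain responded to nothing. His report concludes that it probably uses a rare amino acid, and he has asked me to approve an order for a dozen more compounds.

The order is premature, because the right substrate may already be on his shelf. His assay detects the back reaction, and a domain can make adenylate without measurably reversing. How commonly this occurs is unknown, but capturing the adenylate with hydroxylamine tests forward activity directly.

I would put the entire existing panel through that test. He should mix 10 µM domain with 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in 75 mM Tris, all at pH 8, and leave it for 16 hours at 30 °C. One volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl develops the colour. He can then read cleared supernatants at 540 nm, subtract matching enzyme-free blanks, and rank whatever clearly beats the control lacking amino acid. A second negative would justify questioning the panel, folding or boundaries.

A hit needs intact-mass confirmation on a construct bearing its phosphopantetheinylated carrier. He should keep substrate and ATP near two equivalents, since repeated attachment can obscure the expected gain of one residue.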